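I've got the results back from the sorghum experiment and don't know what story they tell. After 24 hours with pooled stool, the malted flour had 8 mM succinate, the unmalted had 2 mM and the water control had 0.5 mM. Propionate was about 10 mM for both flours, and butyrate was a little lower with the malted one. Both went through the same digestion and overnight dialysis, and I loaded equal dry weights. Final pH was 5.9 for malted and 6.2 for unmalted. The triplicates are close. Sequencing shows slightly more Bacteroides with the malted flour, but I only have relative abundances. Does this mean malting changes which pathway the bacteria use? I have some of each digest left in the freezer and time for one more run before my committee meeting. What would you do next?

Not necessarily. My best bet is that malting makes the flour ferment faster, so the same pathway backs up. Bacteroides make propionate through succinate and release it when carbohydrate is plentiful or vitamin B12 is short. Your lower pH and unchanged propionate fit that, although a small shift in relative abundance adds little evidence.

Alternatively, the digests may differ in composition. Malting makes more material digestible and dialyzable, so equal weights of residue can contain different amounts of starch and fiber. Measure starch in both, and report yields per gram of original flour too. The malted digest might also have brought succinate with it, since acids can survive dialysis, and neither the water control nor close triplicates would reveal that. Assay both frozen digests first, and multiply by their volume fraction in the culture to see how much of the 6 mM gap was there at the start.

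For the last run, I'd ferment both digests and the water control in triplicate, using the same stool pool if possible, and measure acids and pH at 0, 4, 8, 24 and 48 hours. Compare changes from time zero. Add a parallel set with B12 at about 1 mg/L and, if material allows, malted digest at half dose. If it's scarce, shrink the volumes and prioritize the time course.

Succinate that rises and later becomes propionate indicates a temporary backlog, while a shift to propionate with B12 points to cofactor limitation. If half dose resembles unmalted after baseline correction, carbohydrate supply is the likely explanation. Persistent succinate throughout would suggest too few consumers, so freeze pellets for qPCR.

For now, tell your committee that the malted cultures contained more succinate at 24 hours with this stool pool.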